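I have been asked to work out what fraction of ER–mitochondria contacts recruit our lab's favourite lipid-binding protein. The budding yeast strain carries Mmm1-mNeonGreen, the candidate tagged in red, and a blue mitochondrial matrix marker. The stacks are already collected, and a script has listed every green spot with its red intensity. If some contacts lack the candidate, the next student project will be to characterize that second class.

Scoring the whole list could invent that second class. In roughly a quarter of cells, C-terminally tagged Mmm1 makes spots away from mitochondria, without detectable ERMES partners, even when growth and average counts look fine. Any that lack red would pass as contacts that failed to recruit.

I will keep only spots touching the blue signal in individual slices, recalculate recruitment, and report the fractions of spots dropped and cells affected. That also measures our own stray rate, which may differ between strains. Before anyone starts a project, I want confirmation with tagged Mdm34.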